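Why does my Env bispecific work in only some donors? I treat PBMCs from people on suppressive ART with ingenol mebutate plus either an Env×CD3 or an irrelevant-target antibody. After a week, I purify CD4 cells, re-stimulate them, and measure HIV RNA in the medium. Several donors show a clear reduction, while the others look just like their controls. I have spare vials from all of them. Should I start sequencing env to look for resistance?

**Best answer:** First find out whether those donors could have shown a reduction. A PKC agonist can weaken the second response on its own, perhaps by depleting or desensitizing responsive cells. Both your arms contain it, so you cannot see this.

Thaw cells from everyone, responders included. Repeat your control (C) and active (T) arms alongside vehicle (V) and ingenol-only (A) arms, with replicates and antiretrovirals. After seven days, re-stimulate the same number of live CD4 cells from each for three days.

A/V gives each donor's agonist effect. Choose a cutoff based on replicate variability before viewing T. Check that C/A is near one and that C is well clear of your quantification limit, then compute 100 × (1 − T/C) from medians, with a rank test.

A flat result with low A/V is inconclusive. A flat result with an intact response is a better reason to investigate resistance. Publish both groups and the total, because the link between low A/V and non-response is not established.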